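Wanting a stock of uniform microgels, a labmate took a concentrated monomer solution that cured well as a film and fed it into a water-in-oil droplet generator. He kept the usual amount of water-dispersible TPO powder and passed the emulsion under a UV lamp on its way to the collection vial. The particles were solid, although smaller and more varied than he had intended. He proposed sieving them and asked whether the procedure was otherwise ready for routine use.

Small, uneven particles typically arise when the aqueous stream stretches into a jet and breaks irregularly, after which UV fixes the fragments in place. Low interfacial tension favors this, and his initiator powder is mostly surfactant. As little as 0.1 wt% can spoil droplet formation while working perfectly in a film. Sieving would waste material and leave that cause untouched.

He should reduce the powder tenfold at a time and adopt the lowest loading that gels dependably by photorheology. Without those measurements, 0.001 wt% of whole powder is a sensible start. The cure should come from keeping monomer near 25 wt% and providing about 20 minutes of illumination, and at least ten times the film gel time. Multiplying that duration by total flow gives the tubing volume to illuminate.

Once dripping is steady, he should check FTIR conversion and look for a diameter coefficient of variation below 10% across roughly 100 particles. Debris or turbidity calls for more exposure first. The surfactant explanation is inferred, so he should watch the nozzle at both loadings with the flows unchanged.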